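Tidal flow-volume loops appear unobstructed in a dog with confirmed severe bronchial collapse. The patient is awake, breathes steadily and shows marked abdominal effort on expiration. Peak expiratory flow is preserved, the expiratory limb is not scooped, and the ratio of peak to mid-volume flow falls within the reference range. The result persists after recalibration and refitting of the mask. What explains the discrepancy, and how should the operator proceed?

The likeliest explanation is that the loop is hiding the abnormality. Dogs with severe bronchial collapse can expel most of the breath quickly, probably through abdominal effort, and then exhale very slowly. That tail takes much time but little volume, so it is squeezed into the end of the loop, while peak and mid-volume flows stay normal.

Further recalibration will not help. Replot five to ten steady breaths against time, ending each expiration at the next sustained inspiration. Check that drift, a leak or a resting pause is not imitating a tail, then take the medians of:

- The fraction of expiratory time (Te) left once flow falls below 25% of its peak. Flag values above about 0.14.
- The area under the curve of volume still to be exhaled against time, as a percentage of tidal volume × Te. Constant flow gives 50%. Flag about 31% or less.

These cutoffs are provisional, especially in large breeds, so confirm that the pattern repeats.

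If there is no tail, resting flows may be too low to reveal the obstruction, particularly when the collapse is regional, or effort may be maintaining flow through greater driving pressure. If the dog is stable, record immediately after a short walk, with oxygen available, stopping for distress or cyanosis. Expiratory flow that fails to rise with inspiratory flow supports flow limitation. Thoracic and abdominal inductance bands can document the effort, while an oesophageal balloon is the more decisive test if tolerated, since rising pressure without rising flow demonstrates limitation directly.

Awake fluoroscopy during quiet breathing and an induced cough is the practical fallback, and shows whether collapse occurs at rest or only under load. Report the time plots alongside the loop, and base treatment on the clinical signs and imaging.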